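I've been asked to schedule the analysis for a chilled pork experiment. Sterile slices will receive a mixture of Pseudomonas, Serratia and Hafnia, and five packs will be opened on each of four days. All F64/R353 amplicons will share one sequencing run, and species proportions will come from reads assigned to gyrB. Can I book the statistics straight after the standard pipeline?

Run-to-run variation is the obvious worry, but there is only one run.

What makes me pause is that I'll keep one class of reads and speak for the whole community. That misleads if the rejected material holds more of some members than others. On naturally contaminated meat it does, because these primers also amplify parE, the main product from many Firmicutes. Those species come out severalfold short unless both genes are added together.

For that to happen here, something in the packs must yield parE. The slices start sterile, and all three genera are Proteobacteria, which give only gyrB with these primers. There is no second product to lose.

I'll use the standard pipeline, divide each species' gyrB reads by the pack's total, and book the statistics directly afterwards, with five replicates per day.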